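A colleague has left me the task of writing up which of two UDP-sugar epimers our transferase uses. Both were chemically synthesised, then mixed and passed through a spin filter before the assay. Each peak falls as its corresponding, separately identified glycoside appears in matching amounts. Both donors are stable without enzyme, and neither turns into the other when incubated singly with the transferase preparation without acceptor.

Can I take these losses at face value? They would mislead if an epimerase used to prepare the mixture had survived filtration and kept converting an unused isomer into the real substrate. These donors came from chemical synthesis, so there was no epimerase to carry over. The single-donor incubations show no interconversion from other sources, and each loss is accounted for by its own product. I will therefore read the chromatograms in the ordinary way and write that the transferase accepts both epimers.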